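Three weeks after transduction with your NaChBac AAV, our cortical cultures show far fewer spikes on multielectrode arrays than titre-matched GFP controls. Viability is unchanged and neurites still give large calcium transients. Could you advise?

The likeliest explanation is that NaChBac is working but is suppressing fast spikes. It inactivates far more slowly than native sodium channels, producing plateaus lasting hundreds of milliseconds. These can admit plenty of calcium while inactivating native channels, so large neurite transients are not evidence that the neurons are firing well.

We suggest checking these possibilities in order:

1. Plateaus may be replacing spike trains, and the usual 200 to 300 Hz high-pass filter would hide them. Inspect wideband recordings for slow events, ideally alongside calcium imaging of cell bodies, which may reflect lost spiking better than neurites do. If you find them, try threefold and tenfold lower doses, checking whether firing actually rises.
2. The network may have compensated for weeks of extra drive by reducing synaptic excitation. Recording from about five days after transduction would show whether activity rises before falling, in which case use an earlier window or inducible expression.
3. Electrode coverage may be poorer despite unchanged viability. Check for clumping or lifting, and compare only well-covered electrodes.

Current clamp at three weeks is the most direct test. Compare spike counts against injected current in about ten NaChBac and ten GFP cells, scoring plateaus separately. Long plateaus with few spikes support the first explanation, while normal evoked firing with less synaptic input supports the second. NaChBac resists TTX, so evoked plateaus or calcium transients that persist in 1 µM TTX, but not in GFP controls, indicate functional channel.

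If your aim is more conventional spikes, channelrhodopsin stimulation gives the best control of rate, and hM3Dq suits activation over hours.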